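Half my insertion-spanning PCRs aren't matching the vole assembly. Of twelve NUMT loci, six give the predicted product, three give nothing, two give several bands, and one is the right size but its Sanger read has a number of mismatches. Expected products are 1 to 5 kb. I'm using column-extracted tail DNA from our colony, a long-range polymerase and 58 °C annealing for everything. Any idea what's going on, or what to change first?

My best bet is that one annealing temperature doesn't suit all twelve pairs, with template quality and differences between your colony and the assembled vole explaining the rest. Start with a 55 to 68 °C gradient on the five blank or multibanded loci, using 20 to 50 ng of DNA, about a minute per kb and a working locus as control.

If the blanks are your longest products, suspect fragmented or inhibitory DNA. Check it on a gel, try a tenfold dilution, and re-extract gently by salting out if it is smeared. If length makes no difference, suspect variants under the primers and move them.

Multiple bands usually mean mispriming, often in repeats. Try touchdown PCR, and redesign in repeat-masked flanks if they persist. Sequence them first if there are two clean bands differing by the insertion's length, as that suggests a heterozygote with an empty allele.

For the mismatched read, inspect the trace and sequence the other strand. Clean, scattered substitutions are probably colony variation, while double peaks suggest heterozygosity or a second locus. Mixed signal starting abruptly usually means a heterozygous indel or slippage after a homopolymer. Check that the read includes the expected nuclear flank. If the mismatches are confined to the insertion and the assembly matches vole mtDNA at those sites, your read may be right, as assembly or polishing may occasionally overwrite a NUMT with abundant mitochondrial reads. Check against another assembly or raw long reads anchored in the flanks, since an overwritten copy would look too young.

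For anything still failing, amplify each junction separately as a 300 to 700 bp product. If that fails too, check that the assembly's raw reads support the locus.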